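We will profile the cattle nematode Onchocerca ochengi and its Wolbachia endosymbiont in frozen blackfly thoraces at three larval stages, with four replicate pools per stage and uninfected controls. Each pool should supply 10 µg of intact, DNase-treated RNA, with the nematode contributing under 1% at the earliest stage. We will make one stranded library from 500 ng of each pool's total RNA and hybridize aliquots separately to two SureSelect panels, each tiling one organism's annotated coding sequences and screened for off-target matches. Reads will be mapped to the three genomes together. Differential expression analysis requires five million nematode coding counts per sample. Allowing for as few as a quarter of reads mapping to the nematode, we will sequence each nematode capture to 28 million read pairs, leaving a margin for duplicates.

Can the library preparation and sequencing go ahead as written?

A quarter of 28 million read pairs is seven million, so the target is missed if duplicates and noncoding reads together remove more than about 29%. Whether that margin holds depends on how many distinct nematode messages enter the capture.

Cross-hybridization and misassignment are lesser concerns, because the panels are screened and the three genomes are mapped together. DNase treatment addresses genomic DNA, which the baits would otherwise also recover if it entered the library.

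The weak point is the shared library. Using total RNA preserves Wolbachia messages, which lack stable poly(A) tails, but it also fills the nematode library with ribosomal RNA, mostly from the fly. At the earliest stage, 500 ng contains under 5 ng of nematode RNA, of which only a few percent is messenger. If the nematode share is 0.1%, that leaves roughly 10 pg, or about a hundred million fragments. Should a few percent survive conversion, splitting and capture, only a few million distinct molecules would remain. Amplification would still give a healthy library yield, but deeper sequencing would mostly reread the same molecules. The baits would also need to enrich their targets a thousandfold or more to reach a quarter of the reads, and any nematode ribosomal carryover would map to the worm without adding coding counts. These losses would fall hardest on the earliest stage and could resemble developmental regulation.

This constraint is avoidable, since each pool supplies 10 µg of intact RNA. Poly(A) selection from 5 µg should provide several times more nematode message while removing most ribosomal material. Fly messages would remain, so capture is still needed. Oligo(dT) can also retain A-rich transcripts from an AT-rich bacterium, which makes untouched RNA a safer source for Wolbachia than the unbound fraction.

Results differ between labs on how well capture works without poly(A) selection. I still consider a shortfall a substantial risk, though its size depends on how far below 1% the nematode falls, and I would not proceed as written. Make two stranded libraries per pool at every stage, one from poly(A)-selected RNA for the nematode panel and one from total RNA for the Wolbachia panel. Take one earliest-stage pool through first, and set the final depth from its coding counts and duplication.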